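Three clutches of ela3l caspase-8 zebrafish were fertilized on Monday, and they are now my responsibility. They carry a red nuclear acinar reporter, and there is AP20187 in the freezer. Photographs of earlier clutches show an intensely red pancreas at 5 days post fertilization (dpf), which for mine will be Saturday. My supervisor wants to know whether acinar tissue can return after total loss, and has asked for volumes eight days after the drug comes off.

The natural move would be to dose on Saturday and image only at the end. However, the pancreas will still be growing fast, and immature cells would probably turn on the caspase after washout. About a twentieth of the tissue would persist and soon start dividing. My endpoint would never reveal this, since I should expect roughly a quarter of normal volume by then whether or not the loss was complete.

I will wait for proliferation to subside, adding 5 µM AP20187 next Monday at 7 dpf and washing out on Wednesday at 9 dpf. I will fix groups 0, 2, 4, 6 and 8 days later, each after 48 hours in EdU, and divide their volumes by those of same-age controls.

This window is not a proven optimum, so I will verify loss on days 2–4 by nuclear counts and ela3l and trypsin qPCR. Frequent red, EdU-positive nuclei would call for a later start.

Recovery should lag and then accelerate around days 6–8. Carboxypeptidase A staining should show a handful of ela3l-negative cells in the pancreatic head. They are its likely source, pending permanent lineage tracing.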